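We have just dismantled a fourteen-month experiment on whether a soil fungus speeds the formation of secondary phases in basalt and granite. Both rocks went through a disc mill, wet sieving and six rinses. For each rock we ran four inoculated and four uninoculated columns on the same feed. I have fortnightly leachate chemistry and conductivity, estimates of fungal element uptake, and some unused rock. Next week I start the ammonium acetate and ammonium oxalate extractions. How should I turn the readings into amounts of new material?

Build the analysis around your uninoculated columns. It is tempting to treat the unused rock as a blank, but it may well yield more than your weathered samples, especially the basalt. Milling leaves fresh faces, cracks and clinging fines that probably dissolve in both reagents, and six rinses cannot be counted on to remove what months of leaching will. Subtraction gives new material minus lost extractability, which can be negative even when precipitates have formed. Raw yields err upward instead, because they include primary rock.

1. Run unused and column solids through an identical procedure with reagent blanks. Obtain moles per column from (extract molarity − blank molarity) × litres of extract × column dry mass / subsample dry mass.

2. Present the unused and final values together under the headings "acetate-extractable" and "oxalate-extractable". Describe any difference as a net change in extractability.

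3. Within each rock, calculate the inoculated mean minus the uninoculated mean, with its confidence interval. This is your main result, because both groups have been through fourteen months of leaching. It shows the relative effect of the fungus, without giving an absolute amount formed.

4. Total the leachate export, deduct what the feed supplied and add fungal uptake. Publish this on its own as minimum element release. Folding in a negative extraction change would wipe out dissolution you actually measured.

5. Examine your conductivity record for a high start and steep decline, as expected if very reactive material washed out. Next time, you could sacrifice spare columns after that decline for a baseline, although the idea is untested and would overlook the earliest precipitates.

6. Before claiming new phases, look at grain surfaces and see whether extract element ratios depart from those of the primary minerals and basaltic glass. Leachates can be supersaturated without leaving visible precipitates. If nothing independent turns up, call secondary formation unresolved and give final pools as ceilings on the secondary material the reagents recover.

The role of milling has not been tested directly, and there is no general factor that corrects for it.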